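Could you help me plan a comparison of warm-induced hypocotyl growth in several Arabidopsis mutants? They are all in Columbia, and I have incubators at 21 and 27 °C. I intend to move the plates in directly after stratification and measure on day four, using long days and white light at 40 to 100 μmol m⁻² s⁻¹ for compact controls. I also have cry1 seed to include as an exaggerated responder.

Moderate light is the customary way to keep controls short, but it also suppresses the response you want. On your schedule, expect to lose about half at 40 and most at 100, relative to dim light.

Choose one complete regime. Keep your long days and immediate warming, and use about 10 μmol m⁻² s⁻¹. Or use 100, with four days at 21 °C before half the plates spend four at 27 °C. A third possibility is eight-hour days, in which a week of warmth from germination can roughly triple length even at 150.

Do not count on cry1 exaggerating the response. It does so in young seedlings under brighter light, but can trail wild type in dim light or after cool pre-growth. That reversal has little independent support, so try both genotypes at several intensities in your incubators.

Then measure at least 30 seedlings per group in three biological replicates. Calculate 100 × (L27 − L21)/L21 from the means, divide each mutant's value by wild type's, and show raw lengths, since tall controls shrink percentages.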